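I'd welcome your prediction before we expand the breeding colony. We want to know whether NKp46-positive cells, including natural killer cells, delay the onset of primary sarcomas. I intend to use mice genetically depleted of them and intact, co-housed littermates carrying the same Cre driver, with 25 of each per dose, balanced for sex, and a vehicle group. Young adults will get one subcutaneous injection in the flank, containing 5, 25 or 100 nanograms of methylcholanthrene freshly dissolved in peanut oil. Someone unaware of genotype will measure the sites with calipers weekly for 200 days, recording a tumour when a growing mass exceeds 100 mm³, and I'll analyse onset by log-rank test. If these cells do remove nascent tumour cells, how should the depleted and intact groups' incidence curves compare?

If NKp46-positive cells remove nascent tumour cells, you would expect depleted mice to develop sarcomas earlier and more often, with the clearest separation at a dose that gives tumours in only some intact mice.

That requires enough carcinogen to initiate tumours, and your doses are in nanograms. Single-injection methylcholanthrene protocols normally use roughly 5 to 400 micrograms, with low incidence at the bottom of that range. Your highest dose, 0.1 micrograms, is about fiftyfold below even that. Removing immune surveillance reveals little when hardly any cells are transformed, and a log-rank test gets its power from tumour events, so 25 mice per group will not compensate.

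Check whether this is a unit error before expanding the colony. At 5, 25 and 100 micrograms, the design could reveal the separation you predict. As written, I expect both curves to stay at or near zero through day 200, indistinguishable from vehicle, whether or not these cells protect against sarcomas.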